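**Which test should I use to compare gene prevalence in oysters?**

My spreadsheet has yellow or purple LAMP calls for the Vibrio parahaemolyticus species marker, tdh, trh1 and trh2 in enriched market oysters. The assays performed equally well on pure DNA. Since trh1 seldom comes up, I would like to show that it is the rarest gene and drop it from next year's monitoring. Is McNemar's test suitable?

It suits paired calls, but first establish that you detect each gene equally well in oysters. One primer set can amplify in extract without lowering the pH enough to turn yellow, however well it handles pure DNA. That would make its gene look rare.

Spike negative oyster homogenate with tenfold dilutions for every target, enrich it, and compare colour with a gel of those reactions and qPCR. For any gene that lags or remains unchecked, retest the species-positive, purple extracts by qPCR. Compare prevalence using the corrected calls before dropping anything.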